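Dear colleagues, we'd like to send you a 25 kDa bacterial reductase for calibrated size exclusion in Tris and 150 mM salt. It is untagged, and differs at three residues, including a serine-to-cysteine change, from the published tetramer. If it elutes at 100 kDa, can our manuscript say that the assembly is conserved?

That claim would hang on one size window. Unlike species can share a window, and all get counted as the expected one. In plasma, an oligonucleotide drug's albumin-sized peak can persist without albumin, possibly because another protein of similar size carries it.

Here the tetramer is the presumed occupant, but a compact or dissociating larger assembly could elute there too, and you would report conservation where there was change.

Hexamers can mimic crystallographic tetramers on a column, and one cysteine can shift the population towards them. Yours may or may not. Please run SDS-PAGE with and without reductant. We will then measure masses by native mass spectrometry at 0.5, 5 and 30 µM, with and without DTT, and cross-check by mass photometry. Report each species with its concentration, buffer and redox state.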